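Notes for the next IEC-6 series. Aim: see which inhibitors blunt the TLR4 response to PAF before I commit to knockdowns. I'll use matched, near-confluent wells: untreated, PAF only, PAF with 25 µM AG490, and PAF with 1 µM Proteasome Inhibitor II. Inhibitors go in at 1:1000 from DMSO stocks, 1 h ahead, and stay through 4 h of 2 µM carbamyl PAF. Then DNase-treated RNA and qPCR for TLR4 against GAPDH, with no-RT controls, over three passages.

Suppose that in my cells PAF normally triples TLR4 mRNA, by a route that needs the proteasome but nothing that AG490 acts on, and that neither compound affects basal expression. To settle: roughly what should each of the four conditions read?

Carbamyl PAF resists breakdown by PAF acetylhydrolase, so the stimulus should persist through the 4 h. The 1 h pretreatment lets each inhibitor reach its target first. AG490 inhibits JAK2/STAT signalling, while proteasome inhibition prevents degradation of proteins such as IκB. Only blocking a step that the response needs will reduce induction, measured as GAPDH-normalised TLR4 relative to untreated wells of the same passage.

Only the inhibitor wells receive DMSO, so could solvent pass for inhibition? A 1:1000 dilution gives 0.1%, which over 5 h is very unlikely to erase a threefold response. Both inhibitor conditions also contain the same amount, so full induction with AG490 would show that DMSO cannot explain the loss with the proteasome inhibitor.

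The expected readings are therefore as follows.

- Untreated wells will read 1, by definition.
- PAF alone should read about 3.
- PAF with AG490 should also read about 3, because its targets are not involved.
- PAF with Proteasome Inhibitor II should read about 1, or slightly higher if inhibition is incomplete, because induction is blocked and basal expression is spared.

A threefold rise corresponds to a ΔCt about 1.6 cycles lower than untreated. Seeing this pattern across the three passages would make the proteasome-dependent route the one to pursue with knockdowns.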